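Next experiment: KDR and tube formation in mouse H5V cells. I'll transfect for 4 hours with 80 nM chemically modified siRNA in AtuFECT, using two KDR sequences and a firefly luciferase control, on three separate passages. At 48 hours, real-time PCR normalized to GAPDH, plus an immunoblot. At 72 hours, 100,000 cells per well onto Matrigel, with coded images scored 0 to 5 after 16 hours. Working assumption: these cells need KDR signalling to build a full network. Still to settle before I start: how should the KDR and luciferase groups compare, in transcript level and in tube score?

Lipid and 80 nM siRNA could shift KDR expression or tube formation somewhat by themselves. However, all groups share the dose and reagent, chemical modification limits innate immune activation, and the cells have nearly three days to recover before Matrigel. A shared effect would obscure the comparison only if it wrecked the control networks, which is unlikely. Agreement between two sequences also guards against off-target effects.

Both KDR siRNAs should therefore lower the transcript relative to luciferase, by roughly 60 to 90% if transfection is efficient, with less protein and knockdown lasting through the assay. Luciferase cells should form connected, high-scoring networks, while both KDR groups should form fragmented ones and score clearly lower.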